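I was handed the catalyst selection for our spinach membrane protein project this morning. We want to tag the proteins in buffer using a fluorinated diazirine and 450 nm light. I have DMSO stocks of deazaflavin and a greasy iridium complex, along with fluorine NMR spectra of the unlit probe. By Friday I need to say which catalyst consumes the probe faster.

Most people would start with 50% DMSO for both, since that dissolves the iridium. But lit deazaflavin turns DMSO into dimethyl sulfone, speeding its own destruction, so I could mistake a dying catalyst for a weak one. Our membranes will never see that solvent anyway. I will dilute the deazaflavin and probe stocks into phosphate-buffered saline, leaving about 2% DMSO, and give iridium its mixture under identical light. Evidence on the size of the handicap is slim, so I will add one deazaflavin vial in 50% DMSO to gauge it.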